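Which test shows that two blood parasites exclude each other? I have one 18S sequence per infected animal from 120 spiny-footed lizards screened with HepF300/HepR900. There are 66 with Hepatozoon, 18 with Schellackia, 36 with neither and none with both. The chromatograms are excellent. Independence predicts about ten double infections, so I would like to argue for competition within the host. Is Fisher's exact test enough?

A table like yours arises when two templates share a PCR and only the dominant product gets read. Although HepF300/HepR900 were designed for Hepatozoon, they preferentially amplify eimeriorinids such as Schellackia. A lizard with both can therefore yield an excellent Schellackia chromatogram. Your assay could empty the "both" cell without any competition in the host, and Fisher's test cannot tell the difference.

Rebuild the table first:

1. Relabel the 18 as Schellackia present, Hepatozoon unknown.
2. Run their extracts with the hemogregarine-specific HEMO primers or a melt-curve qPCR, confirming any second melt peak by sequencing.
3. Move each verified positive into "both". Visible gamonts also establish hemogregarine infection, whereas a blank smear settles nothing.

Until then, detected Hepatozoon prevalence lies between 66/120 and 84/120, or 55% to 70%, and all ten expected double infections could be among those 18.

Hepatozoon-only results do not exclude Schellackia either. The evidence for the primer bias is thin and its strength is unmeasured, so amplify known mixtures before resting a competition claim on the revised table.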